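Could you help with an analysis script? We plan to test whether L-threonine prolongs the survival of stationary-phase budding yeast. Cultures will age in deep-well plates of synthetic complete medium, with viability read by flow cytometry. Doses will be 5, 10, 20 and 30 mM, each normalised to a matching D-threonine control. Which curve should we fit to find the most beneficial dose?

Before choosing a curve, look at your denominator: it receives a rising dose too. If a reference starts producing the same response as the treatment, the ratio is pulled down even while the true benefit grows. Microscopists meet this with dextran, a tracer that unexpectedly collects at the spindle of dividing worm embryos. Nobody knows why, but normalising to it can make a truly enriched protein look evenly spread.

Should D-threonine become protective partway up your series, you could fit a false plateau or peak and choose too low a dose. I can't say that it will, but serine gives reason to check. In the one strain characterised, D-serine is inactive at 5 mM yet lengthens life at 10–30 mM, by less than L-serine. Being unable to replace the natural nutrient doesn't make an isomer inert.

Put unsupplemented wells on every plate, using at least three independent cultures. Have the script plot each isomer's mean lifespan minus the unsupplemented value, with confidence intervals, before fitting anything. Choose your dose from that L-threonine curve, and report L minus D separately at every concentration to show stereospecificity.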